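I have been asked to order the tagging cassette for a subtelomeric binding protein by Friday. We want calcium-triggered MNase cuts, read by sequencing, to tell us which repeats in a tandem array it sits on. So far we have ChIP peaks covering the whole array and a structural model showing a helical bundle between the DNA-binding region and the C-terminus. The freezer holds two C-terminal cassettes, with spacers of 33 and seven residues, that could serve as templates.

Seven residues sounds more precise, but what will they be anchored to? That bundle could park the terminus well clear of DNA, leaving a closely tethered MNase with nothing to cut. Even when shortening is tolerated, it may sharpen nothing. I will use the 33-residue cassette, and tag the opposite end if its pattern proves unhelpful. A model cannot settle reach, and some proteins do tolerate short spacers, so the seven-residue version can be a side experiment. It must show calcium-dependent cleavage beside the long one before I rely on it.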